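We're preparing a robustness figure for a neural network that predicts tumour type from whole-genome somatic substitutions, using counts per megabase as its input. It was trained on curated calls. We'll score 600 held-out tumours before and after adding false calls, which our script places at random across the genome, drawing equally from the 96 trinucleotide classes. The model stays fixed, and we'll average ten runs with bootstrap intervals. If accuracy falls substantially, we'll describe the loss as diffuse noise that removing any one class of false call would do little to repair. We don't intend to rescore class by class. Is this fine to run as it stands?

The claim is that no single class of false call carries much of the damage, whereas the measurement is total accuracy loss. To get from one to the other, I need to know whether any class has special leverage on what the network sees.

If the inputs were trinucleotide frequencies, I would worry. Equal additions would inflate normally rare channels enormously, and a few could dominate the errors. But the stated input is counts per megabase, which I read as total substitutions in each genomic bin. Class labels are then discarded before the network sees anything, and a false call simply adds one to a bin. Removing one class removes about one percent of the added calls.

Could class still act through position? Contexts are unevenly distributed, and the twelve classes with a mutated CpG cytosine will be overrepresented relative to their available sites. If the script matches the reference context, those calls will lean towards GC-rich regions, so the added background will not be perfectly flat. Still, each class is spread over thousands of bins, and its regional preference is shared with related classes. Taking one away would leave nearly the same disturbance, making a substantial rescue implausible.

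Tumours with few real mutations will probably suffer first, because the additions swamp their regional pattern. That affects which samples fail, without concentrating the blame in one class. A few borderline predictions might flip after any small change, but that would hardly repair a large loss. The fixed model, paired scoring of 600 tumours and ten runs are adequate to measure such a loss.

Yes, I would run it as it stands. With bin totals as the input, I am fairly confident that the diffuse description is a sound expectation for this simulated noise, and rescoring class by class is unnecessary.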